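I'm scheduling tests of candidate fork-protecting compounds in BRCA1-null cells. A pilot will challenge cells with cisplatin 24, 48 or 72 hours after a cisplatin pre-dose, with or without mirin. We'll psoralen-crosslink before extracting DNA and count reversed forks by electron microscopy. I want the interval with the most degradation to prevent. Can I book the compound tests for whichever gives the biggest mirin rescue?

The usual fear is that forks rearrange during extraction, but crosslinking first takes care of that.

I'd be more concerned that your schedule treats the response to one blocker as the size of one process. When pathways are coupled, obstructing one can send more traffic down another. In neurons, for example, a chloride channel blocker can actually raise internal chloride, probably because it shifts the membrane voltage and drives entry by other routes.

Your coupled pathways are reversal and PRIMPOL repriming, which leaves gaps behind forks and is encouraged by a pre-dose. MRE11 acts on both. Mirin lowers the number of detectable gaps and may divert repriming forks into reversal. Your winning interval could therefore be one with little degradation, where a good protective compound would look useless.

Mirin can restore reversed forks whether they were destroyed or seldom made, so choose the interval with DNA fibers first. Label with IdU for 20 minutes, then CldU plus cisplatin for 60, and measure IdU tracts on two-color fibers. Include the challenge alone, which should give roughly 30% shortening that mirin prevents.

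Then use the microscope to compare that condition with your preferred interval, without mirin, in deficient and isogenic BRCA1-proficient cells. Score internal gaps too. Drop any interval with intact tracts, more gaps and reduced reversal in the protected cells. Book the compounds where tracts really shorten, even if that means omitting the pre-dose.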